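Azide treatment is supposed to reveal whether particles inside yeast need ATP to move. From my reading, though, a preliminary sugar-free wash, followed by a return to glucose medium, greatly lessens the slowing at an unchanged dose. Unwashed cells probably acidify more, but the protection itself is unexplained. What I take from this is that an apparent property of a cell may belong to its preparation.

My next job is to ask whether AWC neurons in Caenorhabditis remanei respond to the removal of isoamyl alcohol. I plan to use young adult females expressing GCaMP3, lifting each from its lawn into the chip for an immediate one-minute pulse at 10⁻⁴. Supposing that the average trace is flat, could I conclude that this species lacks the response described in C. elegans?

I would be comparing equal stimuli without having matched the lead-up, whose effects can survive into the measurement. Odor concentration is my azide dose, and the presence or absence of a food-free wait is my wash. The resemblance gives me no reason to invoke acidification. What matters is a separate fact: C. elegans adults taken directly from food can themselves give a flat average, with the familiar rise appearing only after deprivation. I could mistake a recent meal for an evolutionary loss.

That dependence has no established mechanism and isn't seen by every lab, so for C. remanei I can only suspect it. I'll check both species after 0, 15, 30, 60 and 120 minutes on food-free plates, logging chip time too, with at least ten separate animals per condition and buffer-only switches. If feeding is responsible, fasting should uncover a rise. I'll report no detectable response only if fasted C. remanei stay flat while fasted C. elegans respond in the same session.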